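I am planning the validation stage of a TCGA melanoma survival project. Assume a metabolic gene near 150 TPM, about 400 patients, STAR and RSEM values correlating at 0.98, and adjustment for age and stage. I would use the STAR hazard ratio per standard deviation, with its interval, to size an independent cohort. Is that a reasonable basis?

Building on one processed dataset can hide uncertainty, since its interval ignores how the processing might have gone otherwise. In brain imaging, resampling people after one randomly started denoising run misses the variation between runs. The expression equivalent requires pipelines to disagree about patients, as they can for genes around 1 TPM, probably owing to read assignment. Survival conclusions may then depend on the download.

Your gene is abundant and, decisively, its two quantifications place patients almost identically. There is little disagreement for the interval to miss. Size the cohort from the STAR estimate and its uncertainty in the ordinary way, name the release, and mention the agreement in a sentence.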